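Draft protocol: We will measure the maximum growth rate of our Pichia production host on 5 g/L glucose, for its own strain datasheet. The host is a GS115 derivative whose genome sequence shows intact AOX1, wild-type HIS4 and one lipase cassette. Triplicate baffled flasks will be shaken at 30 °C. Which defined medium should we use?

Comments: Descendants of old mutant stocks can carry faults that get attributed to the condition under study, as when a second, unnoticed mutation speeds retinal loss in a purchased mouse colony. Thus X-33, also from GS115, has a defective His4 and needs histidine in preculture and culture to reach full speed.

That slowdown requires a faulty allele, and your HIS4 sequence is wild type. Other inherited mutations would favour Y-11430 for a wild-type reference, but they belong in this host's own figure. Ordinary minimal medium will do.

1. Combine the glucose with 13.4 g/L yeast nitrogen base (with ammonium sulfate, without amino acids), 0.4 mg/L biotin and 100 mM potassium phosphate, pH 6.0.
2. Use this for precultures and flasks.
3. Sample hourly and fit ln(OD) over exponential growth.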